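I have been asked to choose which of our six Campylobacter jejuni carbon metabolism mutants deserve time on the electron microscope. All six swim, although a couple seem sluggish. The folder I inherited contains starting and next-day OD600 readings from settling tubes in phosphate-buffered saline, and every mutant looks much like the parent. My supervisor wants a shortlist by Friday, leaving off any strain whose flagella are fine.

I cannot drop anything on these readings, because partly impaired flagella can give normal autoagglutination in saline, and even in plain broth. Before ranking, I will retest in Mueller-Hinton broth plus 0.002% Tween-20, starting at OD600 1.0 and including the parent and an aflagellate strain. After 24 undisturbed hours at room temperature, before slow strains may catch up, I will sample the top and calculate 100 × (initial OD − later OD) / initial OD. Intermediate strains get priority. The recipe rests on work with one gene, so the sluggish swimmers stay listed whatever it shows.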